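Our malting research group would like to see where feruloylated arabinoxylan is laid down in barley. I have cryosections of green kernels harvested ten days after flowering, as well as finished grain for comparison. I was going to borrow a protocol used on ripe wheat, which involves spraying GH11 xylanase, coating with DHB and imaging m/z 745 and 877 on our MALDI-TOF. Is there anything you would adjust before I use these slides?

Plan on adding acetylxylan esterase for the green kernels. In immature wheat, extensive acetylation produces strong ions at 743 and 875, and their M+2 isotopes hide the weak ferulate peaks you want. That evidence is narrow and may not carry over to barley, so first run a section from each stage with just xylanase. Look for those two ions and for peak series 42 Da apart. If they are absent throughout, you can skip the esterase.

Otherwise, obtain a CE6 enzyme and make sure it does not cleave a feruloylated standard. Avoid deacetylating with base, which strips ferulate as well. Desalt both enzymes into water and mist them on together at 0.3 µL/mm², with xylanase at about 5 U/mL. Hold the slides at 40 °C for three hours in a water-saturated chamber. Step up the esterase until the series vanish from green tissue, then use that dose for both stages.

You can believe the images when 745 and 877 are still present without 743 and 875. Compare stages by their ratios of feruloylated to nonferuloylated signal.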